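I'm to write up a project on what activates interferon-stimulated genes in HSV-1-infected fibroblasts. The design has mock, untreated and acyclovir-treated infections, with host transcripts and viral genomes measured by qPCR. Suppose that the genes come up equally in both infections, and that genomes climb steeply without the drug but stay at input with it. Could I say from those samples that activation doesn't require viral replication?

Calling this inconclusive just because it rests on acyclovir would be a mistake. Polymerase blocks mislead when a response disappears, since they lower viral RNA as well as stopping replication. That's when I'd want an ICP4 mutant and a comparison of viral RNA.

Here the genes still come on, and qPCR confirms that the genomes weren't amplified. Any expression lost to the drug evidently wasn't needed, and another mutant wouldn't alter that. I'll keep the design and, given those results, write that activation doesn't require genome replication under these conditions.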